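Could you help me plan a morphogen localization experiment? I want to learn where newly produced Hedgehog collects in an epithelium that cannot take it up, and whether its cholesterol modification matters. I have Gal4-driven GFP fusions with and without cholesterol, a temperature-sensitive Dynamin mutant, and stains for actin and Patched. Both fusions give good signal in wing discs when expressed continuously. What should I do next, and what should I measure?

The usual first attempt is to heat those continuously expressing larvae and image basally. Cholesterol-modified Hedgehog will accumulate there, but the tissue already holds a gradient, so the signal could reflect old protein or total dose.

1. Above all, start expression and the block together. Combine Gal80ts with shibire-ts, supply wild-type Dynamin and a marker in producing cells, and shift from 18°C to 32°C for 8 to 24 hours.
2. Keep uninduced, unblocked and constitutive controls, and minimize cooling before fixation.
3. Acquire sections every 0.5 µm through the whole tissue, including the lumen. Expect modified Hedgehog in apically biased puncta without basal membrane accumulation. Continuous basal labelling should prompt a check for leaky expression.
4. Expect the cholesterol-free form along apical surfaces and in the lumen, too continuous for particle counting.
5. Score puncta against phalloidin and Patched in orthogonal views. With an effective block, nearly all should be surface-associated, and cytoplasmic Patched-positive Hedgehog particles should disappear.

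These expectations rest on few discs, so check them across your own. Fixed images cannot establish the transport route.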